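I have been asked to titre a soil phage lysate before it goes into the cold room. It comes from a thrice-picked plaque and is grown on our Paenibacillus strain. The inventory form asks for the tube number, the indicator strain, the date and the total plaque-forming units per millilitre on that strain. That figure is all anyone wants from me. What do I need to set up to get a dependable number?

A plaque count reflects whatever in the tube can form plaques on the lawn, and even a carefully purified tube can contain more than one phage. Two unrelated ones have turned up together in a triple-purified soil myovirus stock grown on Paenibacillus. If I were assigning a host range or a plaque type to a particular phage, I would need to assemble reads from this lysate before using its name.

My form, though, asks for the total on one strain. A plaque counts towards that total whichever phage made it, so finding a second genome would not alter my entry. The things that can spoil this number are poor dilutions and poor lawns, and I will spend my effort there.

First, I will grow a fresh culture of the indicator strain and let the base plates dry enough to prevent smearing.

Next, I will mix the lysate gently and make three independent tenfold series, transferring 100 microlitres into 900 microlitres of buffer. Each transfer gets a new tip and thorough mixing.

I will combine 0.1 millilitre of each likely dilution with host cells, allow adsorption, and pour it in soft agar cooled enough to spare the cells. One plate will receive buffer alone, to show that the lawn does not produce plaques by itself.

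After the usual incubation, I will choose plates with roughly 30 to 300 distinct plaques and count them all, whatever their appearance.

The titre is the plaque count divided by the product of the volume plated, in millilitres, and the dilution expressed as a fraction. I will average the three series and repeat the assay if they disagree badly.

I will titre it as usual, without sequencing, and enter the total against the tube number and indicator strain.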